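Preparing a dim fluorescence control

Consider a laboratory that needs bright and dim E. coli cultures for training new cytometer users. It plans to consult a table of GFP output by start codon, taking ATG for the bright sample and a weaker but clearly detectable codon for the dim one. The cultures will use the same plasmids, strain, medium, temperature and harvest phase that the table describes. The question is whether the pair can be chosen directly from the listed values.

A start-codon table describes a particular gene in a particular setting, and caution is needed when its entries are applied elsewhere. In E. coli DH5α, plasmid-borne GFP, RFP and lacZ give different strengths relative to ATG. A noncanonical codon with no detectable output in one can exceed GTG in another, even when the upstream DNA is the same. A new gene therefore calls for its own codon measurements, or for a screen of randomized starts.

Here, nothing is being moved to a new setting. The construct, host and culture conditions are those of the table, so its entries are already measurements of the intended samples. Whatever makes genes differ has no bearing on the choice.

The ordinary procedure applies. Divide each listed value by the ATG value, and select the codon nearest the desired fraction that also lies well above background. Grow that strain and the ATG strain as specified, harvest at the stated phase, and run both with the same cytometer settings. The laboratory should take its pair straight from the table.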